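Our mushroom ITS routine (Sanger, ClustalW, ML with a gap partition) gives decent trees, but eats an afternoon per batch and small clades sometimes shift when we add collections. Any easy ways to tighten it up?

The biggest gain is to replace ClustalW with MAFFT and script everything after trace checking. Realigning each batch can move gaps, and your gap partition turns those moves into changed characters, which may explain the shifting clades.

1. Batch trim and assemble the reads in Geneious or sangeranalyseR at about Q20, opening only traces with conflicts or double peaks.

2. Build one curated reference alignment per genus with MAFFT L-INS-i. Add new collections with --add, which preserves the existing alignment. Avoid --keeplength, since it deletes new insertions.

3. Automate simple indel coding with 2matrix, leaving out homopolymer length changes, ragged ends and ambiguously aligned stretches.

4. Run IQ-TREE with saved model choices, an ascertainment correction on the binary gap partition, and 1,000 replicates each of ultrafast bootstrap and SH-aLRT. Trust clades reaching about 95 and 80, respectively.

As a one-off check, run a troublesome batch with and without the gap partition. If the shifting stops without it, inspect the gaps supporting those clades. If they move either way with low support, ITS probably can't resolve them, so collapse them or add RPB2 or TEF1 where the answer matters.

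Rebuild the reference when you add a distinctly new lineage, and keep the old version for comparison.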